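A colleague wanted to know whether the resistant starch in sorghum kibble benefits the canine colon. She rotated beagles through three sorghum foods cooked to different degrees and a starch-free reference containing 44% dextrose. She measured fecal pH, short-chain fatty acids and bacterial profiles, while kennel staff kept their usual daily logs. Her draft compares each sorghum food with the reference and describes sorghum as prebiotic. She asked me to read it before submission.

Start with the kennel logs, I told her, and tabulate stool score, fecal dry matter, intake and weight change for each diet. That much dextrose can give dogs diarrhea, probably by pulling water into the gut. Diarrhea can itself raise fecal pH, lower fatty acids and shift the microbiota, making any tolerated food look prebiotic. Findings vary between labs, so her own records must settle whether it happened here.

If the reference gave diarrhea instead of scores near 3.5–4 (1 is liquid, 5 is hard), she should report that as the likely source of the differences. Expressing the acids per gram of dry feces will not repair the comparison.

She should then analyze the three sorghum foods separately, provided they were tolerated, testing every pair alongside their assayed resistant starch. If they look alike, her data do not show a benefit over that range, although higher doses might have one. If they differ, cooking could also contribute. Next time, she should pilot a thoroughly extruded version of the recipe as the control.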